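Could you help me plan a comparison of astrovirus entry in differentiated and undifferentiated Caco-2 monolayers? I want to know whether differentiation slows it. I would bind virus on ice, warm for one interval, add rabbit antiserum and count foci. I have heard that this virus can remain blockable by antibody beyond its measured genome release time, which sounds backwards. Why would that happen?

The lag is real for at least one human astrovirus in Caco-2 cells. The antibody step probably contributes, since half-escape takes about two hours with one serum and one hour with one monoclonal. Antibody might hinder entry or inactivate virus already entering, but neither mechanism is established.

For each monolayer type, count foci with and without your antiserum after 0, 30, 60, 120, 180 and 240 minutes, keeping antibody treatment identical. Require almost complete neutralization at zero and warmed samples flanking half-escape. Compare the interpolated escape times, and confirm their ratio with neutral red.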